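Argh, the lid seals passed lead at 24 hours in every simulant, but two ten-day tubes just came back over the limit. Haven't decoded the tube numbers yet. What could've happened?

My best bet is real, slow migration, since lead inside a seal can take days to emerge and a 24 hour pass won't catch it. Decode the tubes first, because the pattern is your quickest test.

If both share a simulant, suspect the seal material, perhaps with acid dissolving filler or pigment, or ethanol or oil extracting additives. Some elastomers release far more lead into 50% ethanol than into acetic acid, so judge by the highest result even if the acid tubes are clean. If the two share only a seal lot, suspect that lot. If they're unrelated and their replicates are clean, contamination or uneven seals are likelier.

Check the ten-day blanks, evaporation, dilution factors and preceding samples for carryover, then rerun both extracts. If they're still high, hold the lot and repeat with fresh seals in acid-washed tubes, sampling on days 1, 3 and 10. Rising lead with clean blanks means you need different seals.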